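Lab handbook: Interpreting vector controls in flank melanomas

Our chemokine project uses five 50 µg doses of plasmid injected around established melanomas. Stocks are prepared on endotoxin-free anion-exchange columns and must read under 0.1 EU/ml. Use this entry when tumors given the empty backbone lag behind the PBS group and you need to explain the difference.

1. Repurify before blaming CpG motifs, because bacterial stimulants can escape endotoxin testing.
2. Vortex each plasmid (0.8 mg/ml in TE, 0.3 M sodium acetate, pH 5.2) with 0.03 volumes of TE-equilibrated Triton X-114 to capture contaminants.
3. Ice for 15 minutes, warm at 37°C for ten, and spin (400 × g, two minutes, room temperature) to separate phases.
4. Keep the upper phase, extract twice more, and isopropanol-precipitate to recover DNA.
5. Compare growth with PBS, untreated vector, and extracted vector, since evidence is limited. A vanished delay implicates contamination.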